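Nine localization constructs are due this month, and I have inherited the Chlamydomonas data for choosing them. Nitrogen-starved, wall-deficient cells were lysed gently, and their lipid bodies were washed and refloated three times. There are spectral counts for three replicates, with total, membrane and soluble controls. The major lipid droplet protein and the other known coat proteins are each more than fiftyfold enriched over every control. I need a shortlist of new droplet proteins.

Most people would first filter for enrichment, using the known coat proteins to judge where the cutoff belongs. I would hesitate if this were a crude fraction from harshly broken cells. There, a real and plentiful coat protein can have about the same share of every sample, possibly because debris dilutes the droplets and shed coat enters the controls. Its ratio would be a poor guide, and abundance would have to qualify candidates independently.

Here, though, all the known coat proteins stand far above all three controls. Enrichment is separating droplet residents from the background, so I'll use it in the ordinary way.

I'll keep proteins with two or more peptides that appear in every droplet replicate. Then I'll divide counts by length, normalize within samples, average, and calculate the ratio to each control. My cutoff will sit somewhat below the known coat proteins' ratios to allow for counting noise, and I'll flag control absences that rest on very few droplet spectra. The nine best-supported new proteins that pass will be tagged and imaged with a neutral lipid stain.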